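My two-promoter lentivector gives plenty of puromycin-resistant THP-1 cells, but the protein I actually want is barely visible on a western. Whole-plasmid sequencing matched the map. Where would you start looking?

I'd start with the promoter driving your gene. Puromycin selects only for the resistance cassette, so cells can survive with the other promoter nearly silent. CMV is a particular suspect in THP-1 cells, and neighboring promoters can also interfere with each other.

The quickest test is to transfect the plasmid into 293T cells and blot at 48 hours beside your selected and parental THP-1 cells. Meanwhile, run RT-qPCR on the THP-1 cells with transgene-specific primers and a no-RT control. If your gene is the downstream cassette, transcripts from the upstream promoter will also contribute.

- Good 293T expression with little THP-1 RNA points to a weak or silenced promoter. Switch to full-length EF1a or SFFV.
- Plenty of RNA but little protein suggests turnover or poor extraction. Try 5 to 10 µM MG132 for four hours, and lyse directly in hot SDS buffer, since THP-1 cells are rich in proteases. For a multipass membrane protein, use protease inhibitors and warm to 37°C instead. Check the medium if it could be secreted.
- Expression that fades between day three and the end of selection suggests silencing or toxicity. If the cells also recover more slowly than empty-vector controls, use a doxycycline-inducible vector.
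- A weak band even in 293T cells points to the antibody or construct design. Run a known positive lysate, and check the Kozak context and tag frame, since sequencing only shows that you built what was drawn.

If you rebuild, I'd use EF1a driving your gene, P2A and puromycin resistance in one reading frame, so survival is tied to expression. Use an IRES if the protein can't tolerate extra C-terminal residues. Select alongside untransduced cells to confirm that they all die, and freeze early passages.

If you need cells sooner, screen a dozen clones from the existing pool. Raising the puromycin is unlikely to help much, because it still selects on the other promoter.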